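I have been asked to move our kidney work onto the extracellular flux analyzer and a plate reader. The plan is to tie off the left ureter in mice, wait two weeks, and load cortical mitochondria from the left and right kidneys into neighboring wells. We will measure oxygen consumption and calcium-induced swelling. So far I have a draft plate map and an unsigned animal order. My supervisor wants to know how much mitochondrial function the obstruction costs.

I should add time-matched, sham-operated mice before that order goes in. The right kidney takes on extra filtration and receives the injured animal's circulating signals, and by day 14 its mitochondria can be substantially impaired. Neighboring wells could agree beautifully because both contain damaged material. Whatever the instrument, the arithmetic is the same:

Left − right = (left − sham) − (right − sham).

Any shared loss drops out, and extra wells cannot bring it back. A compensatory rise on the right could also pass for a loss on the left.

I will isolate all three kidney groups together and put them on every plate at equal protein concentration. Then I will estimate the three contrasts with confidence intervals, pairing kidneys within each mouse. Left against sham answers my supervisor's question. I can call the right kidney normal only where its interval against sham excludes a difference we would care about.

That judgment has to be repeated for each readout. I need wells with pyruvate plus malate and wells with succinate plus rotenone, since pyruvate respiration can look fine while succinate respiration suffers.

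On the reader, I will keep absolute absorbance at 520 nm as well as the calcium response, (initial − final)/initial. Scaling every trace to its starting value would conceal mitochondria that were already swollen and had little response left. EGTA and cyclosporin A wells will test whether low absorbance reflects permeability transition, because purity affects scattering too. I will also compare mitochondrial recovery, though matching yields would not prove health.

The evidence behind my concern is narrow, covering isolated cortical mitochondria from male mice of one strain at one time point. Our own shams will tell me how far it applies here.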